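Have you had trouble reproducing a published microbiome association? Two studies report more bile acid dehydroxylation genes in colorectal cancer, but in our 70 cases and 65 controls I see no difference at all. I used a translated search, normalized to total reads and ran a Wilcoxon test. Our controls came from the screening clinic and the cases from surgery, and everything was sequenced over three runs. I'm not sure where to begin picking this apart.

My best bet is that your search is counting the wrong genes. Several bai genes belong to large enzyme families, and true carriers are usually well under 1% of the community, so homologs can swamp a real difference. Start by plotting each gene's abundance, corrected for length. Real baiCD and baiH should track the more specific baiE and carriers such as Clostridium scindens. If they don't, rerun with related proteins as decoys, keeping best hits at about 80% identity over 30 amino acids. Compare groups on baiE and the genes that track it, since a sum of all bai hits can be mostly homologs. Include sequences from uncultured Oscillospiraceae carriers, which often dominate in people and which narrow references miss.

Next I would suspect how the cases were sampled. Bowel preparation, preoperative antibiotics or resection could erase an enrichment, and screening controls may include people with adenomas. Check the collection dates and storage, then compare untreated cases with clean colonoscopy controls. Fusobacterium nucleatum and Parvimonas micra make a quick positive control. If they aren't enriched either, look at the cohort or processing.

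Third come the denominator and the runs. Cancer stools can contain more human DNA, which dilutes the signal when you divide by total reads. Remove host reads and normalize to single-copy marker genes. Tabulate status against run, then use a Wilcoxon test blocked by run, or regress log abundance on status, run, age, sex and BMI. If cases and controls were run separately, adjustment won't rescue it, and you should resequence a mixed subset.

Finally, you may be short of power. Your numbers reliably detect about half a standard deviation, and less sensitively if many counts are zero, so see whether your confidence interval includes the published effect.

The most decisive check is to put one published cohort through your unchanged pipeline. If its association vanishes, the method is responsible. If it survives, try baiF qPCR on your remaining DNA, using the primers from Wirbel and colleagues (2019). A null that holds through all this is worth reporting.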